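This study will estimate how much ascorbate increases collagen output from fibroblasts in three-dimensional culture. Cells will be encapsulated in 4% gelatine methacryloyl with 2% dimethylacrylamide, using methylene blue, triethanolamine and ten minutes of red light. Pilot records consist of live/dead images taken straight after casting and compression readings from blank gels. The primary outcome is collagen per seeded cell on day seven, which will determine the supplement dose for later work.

The natural first choice is to cure on the bench, rinse warm and accept batches on their initial stain. However, most dimethylacrylamide can remain unreacted in a freshly set gel, and it is much more toxic when warm. Some death appears only the next day, so collagen per seeded cell would confound secretion with survival and regrowth.

All dose groups will therefore be prepared as follows.

1. Add freshly harvested cells to cooled, pipettable ink and cure at 4 °C, having confirmed that blanks withstand an hour at 37 °C.
2. Give each 50 µL gel two ten-minute washes in 3 mL of medium at 4 °C.
3. Renew the medium before any warming.

Chilling time will be identical across groups, and compression readings will be repeated, because prechilling stiffens some formulations.

Collagen will be compared between doses within each batch and reported alongside viability on days 0, 1 and 7. Where survival differs, we will not attribute collagen differences to secretion alone. Since cold protection has limited supporting evidence, room-temperature controls will check it in our cells.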